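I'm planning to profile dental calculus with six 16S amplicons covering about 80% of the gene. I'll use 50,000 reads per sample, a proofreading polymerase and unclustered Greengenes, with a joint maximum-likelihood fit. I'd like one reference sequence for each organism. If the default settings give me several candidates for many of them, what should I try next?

Best answer: First ask whether the measurement contains the distinction you want. You're observing selected parts of things that can be almost identical. When two candidates agree in all those parts, they predict the same data, and neither more observations nor a better algorithm can choose between them.

For you, those candidates are references differing only in the 20% you never sequence. You could pay for deeper runs and get the same ties, or force a best hit and report an arbitrary name as an identification.

Expect ties to be common. With no errors at all, six regions make only about 40% of unclustered Greengenes sequences unique, while V4 gives 21%. Ambiguity can fall around a hundredfold compared with a single region and still leave an organism with a couple of dozen candidates.

So your next step is in silico PCR on the full database. Allow about two mismatches per primer, trim to the bases your reads cover, drop the primers, and group entries matching across all six regions, with failure to amplify counted as a separate state. Tune the analysis only where your candidates fall in different groups. Where they share one, report that group.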